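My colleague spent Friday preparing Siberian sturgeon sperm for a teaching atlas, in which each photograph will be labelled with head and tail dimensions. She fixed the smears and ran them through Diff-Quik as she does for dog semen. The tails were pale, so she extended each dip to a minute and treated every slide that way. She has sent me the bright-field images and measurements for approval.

I would hold these back. In the related Russian sturgeon, that treatment markedly swells heads regardless of fixation, so her consistent technique could be consistently overstating size. Neither quicker dips nor plain eosin gives undistorted heads with clear tails there, whereas Spermac does.

She should try Spermac on new smears, fixing for 5 minutes, drying at 37 °C for 15, and allowing 1 minute each in A, B and C, washing after each. Since her species may respond differently, she must compare stained heads with unstained cells or electron microscopy values before labelling anything.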